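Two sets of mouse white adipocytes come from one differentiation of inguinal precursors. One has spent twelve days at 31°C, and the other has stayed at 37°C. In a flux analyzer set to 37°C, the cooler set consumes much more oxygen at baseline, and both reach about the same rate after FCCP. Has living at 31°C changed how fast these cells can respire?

Each rate depends on both culture history and assay temperature. Write reserve as S = M − B, where M and B are maximal and basal rates minus the rotenone/antimycin background.

Cool adaptation multiplies B roughly 2.5-fold at either assay temperature. It also raises M at 31°C, but that advantage can vanish at 37°C. With M level and B higher, S necessarily falls, even in cells that gained capacity.

Matching peaks at 37°C therefore establish neither unchanged capacity nor an adaptive loss of reserve. Measure both sets at both temperatures, and compare them within each.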